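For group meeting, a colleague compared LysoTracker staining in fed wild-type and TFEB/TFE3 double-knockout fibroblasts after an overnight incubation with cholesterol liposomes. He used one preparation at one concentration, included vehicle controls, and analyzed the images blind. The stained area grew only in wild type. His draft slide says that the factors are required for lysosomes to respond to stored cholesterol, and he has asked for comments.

The slide assumes that both lines stored cholesterol. Even fed, such knockouts can accumulate less dextran and no detectable extra liposomal cholesterol, so failed delivery could produce these images. Results differ across labs, and he should check his own pair.

He should first measure cholesterol per milligram of protein in washed cells, minus vehicle, across doses and early times. He should then choose each line's concentration to equalize that load and repeat the staining. A persisting difference would support a role after uptake. If loads never overlap, the question stays open.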